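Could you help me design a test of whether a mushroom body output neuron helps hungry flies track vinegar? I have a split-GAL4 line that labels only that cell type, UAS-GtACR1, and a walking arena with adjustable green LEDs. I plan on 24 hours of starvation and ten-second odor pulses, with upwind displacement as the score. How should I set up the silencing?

Off-target expression would be most people's first question, but your driver's specificity answers it. What you still have to choose is how hard to push the cell.

It is tempting to regard the hardest push as the most sensitive test. In interconnected neurons, however, a behavioral effect can fade as the intervention intensifies, and nobody has established why.

This can happen with mushroom body outputs in learning tasks. For vinegar tracking it is only a suspicion, but if you simply turned the LEDs all the way up, you might discard a neuron that matters. Even a precise null there would leave dimmer light untested.

Start with 1, 5, 20 and 100 percent intensity, keeping the pulse pattern fixed and lighting only the odor period. Measure irradiance at the arena floor. Run genetic controls at every level, compare each experimental group with its equally lit controls, and test the genotype-by-dose interaction. Check walking speed too, since sluggish flies will look like poor trackers. If an effect appears only at 1 percent, extend the series downward, and repeat any effective dose in fresh flies.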